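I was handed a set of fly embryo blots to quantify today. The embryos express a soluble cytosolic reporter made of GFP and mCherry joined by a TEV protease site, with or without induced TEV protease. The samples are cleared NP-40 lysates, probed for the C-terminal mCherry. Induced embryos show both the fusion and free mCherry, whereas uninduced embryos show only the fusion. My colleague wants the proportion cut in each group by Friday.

These bands arise from whatever dissolves in detergent and stays in solution through the spin, so their ratio is useful if both forms come through alike. Is there a reason they wouldn't?

There could be for a secreted protein such as Slit, whose C-terminal fragment might stay with the matrix. Depending on the lab, that fragment is plain at roughly 80 kDa, or seldom seen until collagenase uncovers it at roughly 40 kDa. Since the disagreement is unexplained, anyone missing it should check both positions and the N-terminal fragment, followed by medium, pellet and a collagenase comparison.

But this reporter is soluble and cytosolic. Neither form meets extracellular matrix, and NP-40 should release both. I can use the existing blots.

I'll take exposures in the linear range, confirm even transfer, subtract background, and divide free mCherry by free mCherry plus fusion in each lane. Then I'll summarize across independent collections. I'll label the result as the steady-state cleaved fraction and report no detectable cleavage in the uninduced embryos.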